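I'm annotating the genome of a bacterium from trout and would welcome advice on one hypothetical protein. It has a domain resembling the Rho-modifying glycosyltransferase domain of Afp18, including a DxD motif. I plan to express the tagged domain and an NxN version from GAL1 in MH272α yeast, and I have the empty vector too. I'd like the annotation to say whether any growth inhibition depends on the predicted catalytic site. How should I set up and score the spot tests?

Most people would induce with galactose, look for the mutant to restore growth, and glance at glucose only to confirm even loading. With a relative of Afp18, that could give you the wrong annotation. In your strain, the Afp18 construct already reduces growth on glucose, where its NxN mutant grows, but galactose stops both. Your protein may or may not do likewise, so plan to score both sugars.

1. Transform all three plasmids afresh and hold the transformants in selective glucose medium.
2. Set every suspension to an A600 of 1.0, then dilute in fivefold steps. Let these densities vouch for loading. If the wild-type row later looks sparse on glucose, don't respot it more heavily to make it match.
3. Spot 4 µL per dilution on selective glucose and galactose agar, keeping wild type, mutant and vector on the same plate.
4. Give them three days at 30 °C, and as many as five if growth is slow.
5. Make sure the vector grows on both plates. If it doesn't, put the strain or medium right before interpreting anything.
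6. Examine glucose. If the wild type alone is inhibited, this is the plate to score. If both versions grow normally, score galactose in the usual way.
7. If neither plate distinguishes them, try altering expression, and lower it if both are inhibited. Equal inhibition on galactose is no basis for writing "independent of catalysis" in your annotation.
8. Use the tag to compare the two proteins after a brief induction. A mutant that accumulates poorly could grow better for that reason alone.

If wild type is inhibited on either sugar while a similarly abundant NxN grows, annotate the domain as inhibiting yeast growth in a manner dependent on its predicted catalytic motif, and name the sugar on which you saw it.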